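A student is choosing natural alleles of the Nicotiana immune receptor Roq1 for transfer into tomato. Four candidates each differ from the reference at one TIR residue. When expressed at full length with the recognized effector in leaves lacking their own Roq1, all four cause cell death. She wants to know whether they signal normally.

**What remains uncertain?** Overexpressing an intact receptor with its trigger can mask TIR defects, so any candidate could still be impaired.

**What should she add?** She should find a reference TIR fragment that kills by itself, introduce each substitution, and express each alone beside reference and GFP controls. She should blot both formats before collapse and score after roughly three days.

**Which alleles count as impaired?** Any that accumulate normally but reproducibly kill less in either format do. Whether tomato tolerates a defect confined to the fragment needs checking in stable plants.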